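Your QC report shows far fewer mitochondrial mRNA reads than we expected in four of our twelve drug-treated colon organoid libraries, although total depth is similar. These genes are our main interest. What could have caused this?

The likeliest explanation depends on what those four samples share. If it's a compound, dose or donor, I'd favour a real decrease. If it's a processing batch, suspect handling first.

1. The drug may have reduced mitochondrial transcription or mtDNA copy number. Measure mtDNA against a nuclear locus by qPCR to separate these.
2. Harvesting or extraction may have differed. Dying cells often raise the mitochondrial fraction, so uneven debris removal matters, and spinning after gentle lysis can discard mitochondria. Wash consistently and lyse directly in guanidinium buffer.
3. Library preparation may have lost them. Mitochondrial mRNAs have short poly(A) tails, so their capture can vary. Ribosomal depletion avoids this, provided the probes spare mitochondrial mRNAs.
4. Reads may have been discarded as duplicates or as matches to nuclear mitochondrial pseudogenes. Compare chrM counts before and after filtering, with identical settings for all twelve.

The quickest check is RT-qPCR on leftover RNA from all twelve for MT-CO1, MT-ND1, MT-CYB and two nuclear references, using DNase treatment, random priming and no-RT controls. If the four look normal, reanalyse or remake those libraries, remaking all twelve if you change method. If they're still low, the cause is biology or sample handling, so repeat those treatments beside vehicle controls in one batch. Keep the four in your analysis unless you find a technical fault.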